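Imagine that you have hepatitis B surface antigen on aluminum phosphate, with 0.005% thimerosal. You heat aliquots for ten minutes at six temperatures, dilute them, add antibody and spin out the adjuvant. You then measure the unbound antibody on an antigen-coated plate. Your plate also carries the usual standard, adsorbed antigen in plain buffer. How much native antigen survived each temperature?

A quick answer from that standard could overstate survival. Thimerosal follows the supernatant into the wells, where it can depress the maximum signal and change the slope, apparently by harming the coating or antibody. Paler wells then pass for extra antigen. How much is uncertain, so overlay unheated curves to see the distortion. Use unheated vaccine, thimerosal included, as your reference in the same run. Fit its logistic curve, hold its plateaus and slope for the heated aliquots, and divide its midpoint concentration by theirs. That ratio is the surviving fraction.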